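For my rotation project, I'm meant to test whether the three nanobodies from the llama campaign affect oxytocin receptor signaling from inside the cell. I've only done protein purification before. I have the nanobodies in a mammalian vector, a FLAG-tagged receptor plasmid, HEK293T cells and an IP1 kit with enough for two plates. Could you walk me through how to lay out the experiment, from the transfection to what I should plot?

Compare oxytocin dose responses with and without each nanobody, using one plate as a pilot. The receptor signals through Gq, so IP1 accumulation reports its activity. I'm assuming a 384-well HTRF kit.

1. Seed 500,000 cells per well in six-well plates. Next day, transfect 0.5 µg receptor plus 1.5 µg nanobody plasmid, using 6 µg PEI. The nanobodies must lack secretion signals.
2. Include receptor with an irrelevant nanobody, receptor with empty vector, and empty vector alone, keeping total DNA constant.
3. For the pilot, test receptor plus empty vector at 5,000, 10,000 and 20,000 cells per well. Choose a density that keeps basal and stimulated signals within the standard curve.
4. Harvest 24 to 48 hours after transfection into the kit's stimulation buffer, whose lithium prevents IP1 breakdown.
5. Add buffer or seven tenfold oxytocin dilutions, from 10 µM to 10 pM, in triplicate for an hour at 37°C.
6. Add detection reagents, wait an hour and read at 665 and 620 nm, alongside standards.
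7. Check spare cells for surface FLAG by flow cytometry and nanobody by western blot, since receptor loss can mimic inhibition.
8. Convert ratios to IP1, remembering that more IP1 gives less signal. Plot against log oxytocin and compare baseline, EC50 and maximum with the irrelevant nanobody.

Aim for three independent transfections. With 96-well plates, use duplicates and order more reagent.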